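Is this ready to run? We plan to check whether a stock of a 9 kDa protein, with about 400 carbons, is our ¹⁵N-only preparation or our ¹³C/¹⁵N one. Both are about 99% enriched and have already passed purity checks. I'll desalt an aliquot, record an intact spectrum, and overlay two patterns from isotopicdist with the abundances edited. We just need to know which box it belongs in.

Contaminants could confuse an intact spectrum, but both preparations are already known to be pure.

You are pushing a simulator beyond the compositions it was made for, and its own error can then exceed the instrument's. Near full double labeling, isotopicdist can misplace a protein like yours by around 0.14 Da or more, probably because its defaults assume natural abundance. That matters when fitting both enrichments, which needs 1 ppm accuracy and a direct calculator such as emass.

Your two candidates, however, are about 400 Da apart. The displacement may well occur, but it is thousands of times too small to make one resemble the other. Run the plan as written, see which simulated envelope sits over the measured one, and box the stock accordingly.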